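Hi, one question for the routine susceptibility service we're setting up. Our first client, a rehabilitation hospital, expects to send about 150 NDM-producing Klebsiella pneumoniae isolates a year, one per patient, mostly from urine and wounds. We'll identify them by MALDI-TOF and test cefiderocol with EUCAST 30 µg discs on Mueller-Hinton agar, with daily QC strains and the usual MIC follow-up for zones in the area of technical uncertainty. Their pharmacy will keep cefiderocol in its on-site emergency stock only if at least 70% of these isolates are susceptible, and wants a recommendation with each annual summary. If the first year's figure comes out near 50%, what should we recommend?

With 150 isolates, 50% susceptibility has a 95% confidence interval of roughly 42% to 58%, so ordinary sampling error cannot bridge the gap to 70%. One isolate per patient removes duplication, and MALDI-TOF is adequate for identification. The figure is also biologically plausible, since NDM raises cefiderocol MICs. Advising against stocking therefore seems to follow, provided that a resistant disc result means a resistant isolate.

Reaching 70% would require 30 of the 75 resistant calls to be wrong. That would be extraordinary for independent errors, but so many NDM-producing K. pneumoniae from one rehabilitation hospital may well represent one or two circulating clones. Clonality does not make the sample unrepresentative of those patients, but it does allow a single measurement error to be repeated dozens of times.

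NDM producers often have MICs close to the 2 mg/L breakpoint, and cefiderocol zones vary with the disc and agar manufacturer. Uptake also depends on iron availability, which is controlled in the iron-depleted reference broth but not in ordinary Mueller-Hinton agar. A dominant clone with an MIC of 2 mg/L could thus give zones just below the area of technical uncertainty and be reported resistant in patient after patient. The planned MIC follow-up would never see those isolates. Daily QC could pass throughout, because a highly susceptible control strain need not reveal a bias affecting borderline NDM producers. Whether this happens locally is unknown, but it could move the figure by more than 20 points.

A result near 50% therefore carries a material risk of understating susceptibility, and should not by itself remove the drug. The isolates should be stored, and those called resistant by disc alone retested by reference broth microdilution in iron-depleted medium before the summary is issued. The recommendation should be to retain the stock pending that result, and to withdraw it if the corrected figure remains below 70%.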